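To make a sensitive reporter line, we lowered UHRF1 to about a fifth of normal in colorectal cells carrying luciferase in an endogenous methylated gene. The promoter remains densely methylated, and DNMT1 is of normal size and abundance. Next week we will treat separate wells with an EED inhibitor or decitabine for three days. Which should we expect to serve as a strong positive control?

Most people would choose decitabine, and tracing the signal to its source supports them. Light requires transcription, and strong transcription from a securely silenced promoter generally requires methylation loss. Decitabine causes that loss, whereas EED inhibition does not.

This reasoning fails with low levels of truncated DNMT1, where probable loss of scaffolding lets EED inhibitors activate promoters that remain methylated. Here only UHRF1 was reduced, and DNMT1 is intact. Go ahead with decitabine, normalize to vehicle, and anticipate a marginal or at most moderate response to the EED inhibitor.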